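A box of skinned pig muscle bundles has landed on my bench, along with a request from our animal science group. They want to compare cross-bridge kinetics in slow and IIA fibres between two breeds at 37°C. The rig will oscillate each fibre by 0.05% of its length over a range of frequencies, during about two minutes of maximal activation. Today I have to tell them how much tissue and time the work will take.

The tiny length change is what matters here. Fast fibres' reputed heat intolerance probably depends on movement and attachment, so it does not justify ordering several times more tissue. At this amplitude, healthy human I and IIA fibres tolerate about three minutes at 37°C, with roughly one in twenty excluded, provided their ends are glutaraldehyde-fixed and they are first activated at 15°C. I will copy all three precautions. Pigs may differ, so I will run a small pilot, reject poor fits and tension losses over 10%, and budget each type as target/(1 − exclusion fraction).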